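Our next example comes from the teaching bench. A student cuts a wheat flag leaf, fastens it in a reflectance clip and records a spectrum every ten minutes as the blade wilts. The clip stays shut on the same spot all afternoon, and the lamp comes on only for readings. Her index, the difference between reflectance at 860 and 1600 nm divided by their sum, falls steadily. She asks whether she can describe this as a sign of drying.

Yes, she can. You would hesitate if the leaf had been turned over between readings, because the lower face of a wheat flag leaf tends to be brighter at 860 nm and darker at 1600 nm. Switching from lower to upper can therefore imitate water loss. But her clip never opened, and every spectrum came from one patch of one surface. She should plot (R860 − R1600)/(R860 + R1600) against time, with R standing for reflectance, and interpret the decline in the usual way, as evidence that the leaf was drying.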